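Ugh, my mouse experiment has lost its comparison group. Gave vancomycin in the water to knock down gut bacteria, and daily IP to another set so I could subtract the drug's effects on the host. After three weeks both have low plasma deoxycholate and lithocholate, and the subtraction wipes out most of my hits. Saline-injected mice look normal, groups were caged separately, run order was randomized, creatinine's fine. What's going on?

Most likely the injected vancomycin reached the gut too. Clearance is mainly renal, but a little may enter the intestine, possibly through bile, and the bacteria making deoxycholate and lithocholate are very sensitive. Your subtraction would then remove real microbial effects. Accidental cecal injections could contribute, while altered host bile acid synthesis is less likely.

To check this in your mice, measure vancomycin, bile acids and baiCD by qPCR in stored feces or cecal contents. Drug, loss of baiCD and accumulating primary bile acids would confirm gut exposure. Intact bacterial conversion would point toward the host. Normal plasma taurocholate wouldn't exclude gut effects, since secondary bile acids can fall without it rising.

For now, drop the subtraction and compare each arm with its own control, treating shared hits as unresolved. Next time, pilot a shorter subcutaneous course with fecal monitoring, as that route may not spare the gut either, or test whether fecal transfer after washout reverses your hits. Oral vancomycin is barely absorbed, so IP dosing overstates its systemic effects anyway.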